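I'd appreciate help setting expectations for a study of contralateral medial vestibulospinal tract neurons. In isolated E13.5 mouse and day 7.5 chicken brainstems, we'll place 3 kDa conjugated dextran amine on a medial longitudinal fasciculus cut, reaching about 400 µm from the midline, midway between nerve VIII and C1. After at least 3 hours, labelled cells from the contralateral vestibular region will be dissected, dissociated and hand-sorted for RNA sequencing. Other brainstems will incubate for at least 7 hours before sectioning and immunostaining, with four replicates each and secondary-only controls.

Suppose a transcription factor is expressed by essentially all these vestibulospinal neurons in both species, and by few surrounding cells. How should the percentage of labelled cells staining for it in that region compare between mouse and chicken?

You would expect a high and similar percentage in both species, because the tracer selects the neurons that express the factor.

That could fail if a mid-medullary cut also labelled many neurons whose axons end before the spinal cord. To lower the percentage appreciably, those cells would need to lie in the contralateral vestibular region, send axons through your medial cut and lack the factor. To create a species difference, they would also need to be much commoner in one animal.

Your anatomical selection makes that unlikely. Reticular neurons labelled through the fasciculus lie mostly more medially and ventrally, while vestibulo-ocular axons mainly run rostrally, away from the cut. Contralateral vestibular neurons descending in this bundle are predominantly the group you want, although a minority may end in the medulla. Unlabelled neighbours never enter the denominator.

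The straightforward expectation therefore holds. A large majority of labelled cells should stain in both mouse and chicken, with no substantial difference between them, even if neither reaches 100%.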